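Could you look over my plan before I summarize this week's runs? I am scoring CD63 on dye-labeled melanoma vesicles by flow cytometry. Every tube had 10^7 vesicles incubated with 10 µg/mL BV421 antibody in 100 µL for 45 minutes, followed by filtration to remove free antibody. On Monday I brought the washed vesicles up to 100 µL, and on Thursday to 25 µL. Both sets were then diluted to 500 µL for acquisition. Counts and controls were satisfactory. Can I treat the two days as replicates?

Yes, you can. Volume matters while the antibody is binding: a small incubation with the same vesicle number and antibody concentration can lose roughly three quarters of the CD63 positives, and doubling the antibody may not recover them. Your incubations were all 100 µL, however. The volumes differed only after staining and washing, and matched again at acquisition, so this gives you no reason to restain. Gate each day against its concentration-matched isotype, calculate the percentage positive, and report the mean and spread along with your staining conditions.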